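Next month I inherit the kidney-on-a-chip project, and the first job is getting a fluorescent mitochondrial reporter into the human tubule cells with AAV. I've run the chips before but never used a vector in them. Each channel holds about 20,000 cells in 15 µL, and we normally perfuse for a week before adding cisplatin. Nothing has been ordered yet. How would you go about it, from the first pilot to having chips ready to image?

I'd order a small, ready-made batch of AAV6 carrying mitochondrially targeted GFP under CMV or CAG, ideally at 10^12 vg/mL or more. AAV6 can label most cultured human renal epithelial cells at doses where AAV2 reaches a minority and AAV9 very few. Your cells may differ, especially under flow, so compare it with AAV2 and optionally DJ, using the same cassette. Sort out biosafety approval now, since custom packaging can take several weeks.

Pilot on your own cells in a 96-well plate at 10^4, 10^5 and 3 × 10^5 vg per cell, with untreated controls. Score the percentage of positive cells, viability and mitochondrial shape on days three and seven, confirming localisation with MitoTracker. Take the best capsid, at the lowest dose that images well, into two or three chips.

Transduce once the monolayer is confluent, around day two or three, so division doesn't dilute the vector. At 10^5 vg per cell, each channel needs 2 × 10^9 vg, or 2 µL of that stock made up to 15 µL. Load directly to avoid tubing losses, pause flow for two to four hours in low-serum medium, then resume perfusion. If the cells dislike standing still, recirculate a small volume. If uptake is poor, transduce before seeding, or use lentivirus for cells that keep dividing.

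On day seven, check barrier function and take baseline images before adding cisplatin. Include vector-only and untransduced cisplatin controls, because AAV can affect DNA damage responses. Measure morphology rather than brightness, since cisplatin can change promoter activity, and keep illumination low.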